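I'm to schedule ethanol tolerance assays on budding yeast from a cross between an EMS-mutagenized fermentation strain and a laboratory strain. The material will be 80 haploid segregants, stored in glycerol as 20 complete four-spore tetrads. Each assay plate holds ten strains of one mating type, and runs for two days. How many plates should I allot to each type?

A mutagenized parent makes me hesitate before dividing by two. Its offspring can be lopsided if some meiotic products never become cultures. That is probably why Trichoderma reesei RutC30, crossed with a CBS999.97 derivative, gives only about 27% MAT1-2, so that batches there must be sized from the measured overall frequency.

But distortion of that kind needs missing spores, and my collection has none. Every tetrad contributes all four products of its meiosis, two MATa and two MATα, barring a rare gene conversion. Whatever died in other tetrads cannot change the count within these.

I can therefore plan on 40 strains of each type, without a pilot or spare isolates. I'll allot four plates to each, and sort the strains by routine mating tests.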